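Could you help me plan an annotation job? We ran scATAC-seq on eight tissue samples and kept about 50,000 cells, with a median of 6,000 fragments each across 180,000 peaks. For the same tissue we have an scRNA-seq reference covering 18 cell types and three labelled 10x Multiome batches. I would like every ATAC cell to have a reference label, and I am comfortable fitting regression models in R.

Use the multiome as a bridge, and summarize its ATAC data and yours as gene activity. That choice may matter more than which transfer algorithm you run. You could feed in peaks and retain the distal enhancers, but 6,000 fragments spread over 180,000 features leave nearly every entry at zero. Collapsing to genes can lower the error, probably because the counts become less noisy.

1. Return to the fragment files and tally each gene's body plus 2 kb upstream. Process bridge and query with one annotation and one normalization, and call the results Z_bridge and Z_query.
2. Encode the reference labels in Y, with one column per type, +1 for membership and −1 otherwise.
3. Train a partial least squares (PLS) model, Y ≈ X_ref B, on normalized expression of genes present in both RNA datasets. Try 18 components initially, then adjust by cross-validation.
4. Calculate X_bridge B from the multiome RNA and rescale it so that the types' scores are comparable. Keep this matrix, S, as continuous values.
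5. Train a second PLS model, S ≈ Z_bridge C, to learn how accessibility predicts those scores.
6. Calculate Z_query C, rescale it the same way and take each cell's top-scoring label. Should you cluster the scores, zero the negative ones beforehand.

Before accepting the labels, run a peak version alongside this one on your multiome data. Reconcile its cell type names with the reference, let each batch serve once as the bridge, and predict the remaining two with their RNA hidden. Find the fraction misclassified within each type and average those fractions. Let that number decide both features and normalization.

Please do run this check, as my recommendation rests on limited evidence that mainly concerns broad types. Carefully selected peaks might do better, especially if your populations differ mostly at enhancers.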